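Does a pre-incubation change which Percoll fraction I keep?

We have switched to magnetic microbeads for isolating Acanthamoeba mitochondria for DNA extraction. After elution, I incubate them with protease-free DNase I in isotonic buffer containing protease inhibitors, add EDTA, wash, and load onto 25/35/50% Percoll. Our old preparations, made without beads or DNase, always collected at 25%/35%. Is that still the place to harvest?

Best answer: Yes, harvest at 25%/35%. You would expect a lower band if you had digested the mitochondria with proteinase K before loading. That can send them to 35%/50%, probably by cutting the proteins that hold buoyant scraps of other organelles on their surface. Your enzyme is a protease-free nuclease, used with protease inhibitors, so those links stay in place. The microbeads do not change which interface mitochondria reach, either. Withdraw about 2 mL, dilute with 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes.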